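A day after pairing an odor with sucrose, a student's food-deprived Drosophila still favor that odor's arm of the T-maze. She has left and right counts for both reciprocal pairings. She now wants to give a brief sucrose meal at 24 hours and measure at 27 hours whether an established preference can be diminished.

Serve the five-minute meal in agar vials resembling the flies' housing, with no odor added. The reason follows from what generates the counts. The measured loss equals the plain-paper control index minus the sugar-fed index. Feeding inside the maze, or alongside a new odor, preserves learned approach, making that difference roughly zero even for a memory that can be weakened. Vial feeding lowers the second term. Since it does so after vial training too, context mismatch cannot explain it. Independent confirmation is lacking, so verify the contrast with a maze-fed group.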